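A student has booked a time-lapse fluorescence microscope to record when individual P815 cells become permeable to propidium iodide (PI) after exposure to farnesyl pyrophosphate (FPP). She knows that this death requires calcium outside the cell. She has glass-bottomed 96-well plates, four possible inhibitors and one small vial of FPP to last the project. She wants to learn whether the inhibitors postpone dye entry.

**1. Most people would pipette FPP into an imaging buffer that already contains calcium. Why might that waste the vial?**

FPP can come out of solution in such buffers, so part of the dose probably never reaches the cells. That can happen in the imaging well even if the stock contains no calcium. She should let the cells meet FPP in saline first and supply calcium afterward. She can then budget for roughly 10 µg/mL, whereas Tyrode's buffer calls for three to six times as much.

**2. How should she run each recording?**

She washes the cells twice with calcium-free PBS and suspends them in 0.9% NaCl containing 2.5 µg/mL PI. She loads 100,000 cells in 80 µL, allows 20–30 minutes with inhibitor or vehicle, and takes baseline images. Next she gently mixes in 20 µL of 5× FPP in saline and waits 10 minutes, during which no new nuclei should light up. She then mixes in 2 µL of 100 mM CaCl₂, giving about 2 mM, and images at once and every 30 seconds for an hour. Every well gets the same delay. She divides fluorescence by baseline and times dye entry from calcium addition.

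**3. What must she establish before trusting the movies?**

She should try 6, 9, 12, 18 and 30 µg/mL and keep the lowest dependable dose. Wells given only FPP or only calcium should stay at baseline, and 100 µM triphenylphosphine oxide provides a reference for protection. She must also exclude calcium chelation by her inhibitors. Because saline differs from Tyrode's in several ingredients, precipitation is only the probable reason for the dose gap. She can check by running both addition orders in saline and looking for deposits in brightfield. Her doses will not describe potency in tissue, where calcium is always present.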